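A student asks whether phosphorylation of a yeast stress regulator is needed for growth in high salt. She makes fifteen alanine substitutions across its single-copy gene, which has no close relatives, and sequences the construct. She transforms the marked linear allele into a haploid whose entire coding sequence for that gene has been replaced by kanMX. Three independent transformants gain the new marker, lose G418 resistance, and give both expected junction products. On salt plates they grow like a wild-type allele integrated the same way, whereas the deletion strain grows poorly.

**1. A rushed critique would dismiss this growth as the result of sites reverting to wild type. Why is that mistaken?**

That concern arises when an allele with dispersed substitutions enters a cell that still contains the wild-type gene, typically a heterozygous deletion diploid used for an essential gene. The intact homolog can then erase substitutions through recombination or repair, even though the marker lands correctly. Here the recipient is a haploid lacking the entire coding sequence, and there is no related gene to copy. The only source of coding sequence is the verified fragment. Recombination in the flanking DNA therefore brings in all fifteen changes together.

**2. How should she proceed?**

She can follow the ordinary workflow. First, she confirms that the construct sequence covers every substitution. Second, she takes marker exchange and the two junction products as evidence of correct replacement. Third, she spots matched serial dilutions of the three transformants, the integrated wild-type control, and the deletion strain on plates with and without salt. Fourth, she compares growth after equal incubation times. The deletion strain shows that the assay detects loss of function, while agreement among independent transformants argues against a chance secondary mutation. Routine sequencing of a strain before storage remains good practice, but she has no reason to hunt for restored sites or rebuild the allele on a centromeric plasmid.

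**3. What may she conclude?**

Phosphorylation at these fifteen sites is unnecessary for growth under the salt conditions tested. Unmapped sites could still contribute. To see whether phosphorylation fell, she can divide the shifted immunoblot signal by the protein's total signal and normalize to wild type on the same gel, using at least three independent samples, although the shift is only a proxy. Response kinetics, localization, and strains lacking parallel pathways could reveal subtler defects.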